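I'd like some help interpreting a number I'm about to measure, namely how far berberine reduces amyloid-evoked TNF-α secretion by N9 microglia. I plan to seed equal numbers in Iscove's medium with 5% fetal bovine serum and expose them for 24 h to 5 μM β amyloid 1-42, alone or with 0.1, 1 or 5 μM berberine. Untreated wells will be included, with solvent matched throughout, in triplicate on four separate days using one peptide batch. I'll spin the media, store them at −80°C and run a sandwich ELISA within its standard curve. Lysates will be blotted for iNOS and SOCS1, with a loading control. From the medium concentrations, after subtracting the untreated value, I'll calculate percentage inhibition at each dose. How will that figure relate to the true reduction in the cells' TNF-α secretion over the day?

I'm thinking first about what the ELISA measures, which is the TNF-α remaining in the medium at 24 hours. With equal volumes, that is the amount secreted minus whatever was taken up or degraded. If a similar fraction is lost in every well, it cancels in the percentage. Berberine would have to change clearance or the timing of release substantially to distort the figure, and I see no particular reason to expect that. Direct assay interference is also unlikely, since this yellow compound is dilute and is washed away before the colour develops.

Could berberine lower TNF-α simply by killing cells? It can inhibit mitochondrial respiration and slow growth, and a blot loaded for equal protein would not reveal cell loss. But to produce, say, 50% inhibition that way, it would have to remove about half the secreting capacity averaged over the day, and much of the TNF-α is released early. Marked toxicity over 24 hours in serum generally takes tens of micromolar or more. At 0.1 to 5 μM I would expect little effect, with perhaps slightly fewer cells at the top dose. Total protein in the lysates already being prepared would show any large loss.

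Subtracting the untreated value also assumes that berberine leaves basal secretion alone. If basal output were a tenth of the evoked increment and berberine halved it, inhibition would be overstated by five percentage points. That matters only if the amyloid response is weak.

I therefore expect the figure to be a good approximation of the true reduction in amyloid-evoked TNF-α secretion over the day. Calculate it for each day as 100 × [1 − (amyloid with berberine − untreated)/(amyloid alone − untreated)]. It describes the evoked portion, so the percentage fall in total secretion, including basal output, will be somewhat smaller.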